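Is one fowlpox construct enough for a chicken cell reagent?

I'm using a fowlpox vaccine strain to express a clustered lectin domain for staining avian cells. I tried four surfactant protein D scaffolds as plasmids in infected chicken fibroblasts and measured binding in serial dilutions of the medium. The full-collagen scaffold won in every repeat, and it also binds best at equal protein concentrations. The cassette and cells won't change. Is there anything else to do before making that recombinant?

Yes, make a collagen-free recombinant at the same time.

Your signal depends on both how well the protein binds and how much is secreted. Testing equal concentrations establishes only the first, and your repeats establish secretion only from plasmid. Collagen-containing fusions can be produced so poorly from a poxvirus genome that a lower-ranked design overtakes them, even with the same cassette and cells. The cause is unknown, although concentrating expression in viral factories may contribute.

For the second construct, retain the N-terminal peptide and coiled coil. Try it with and without a flexible linker before the lectin, and take the more active version.

Once both stocks are sequenced and titred, infect fibroblasts at equal multiplicity and collect the medium together. Find the dilution giving a fixed, unsaturated binding signal, running your old samples alongside. A reducing blot against a common epitope will show whether weak binding reflects scarce protein. Keep the recombinant that consistently delivers more binding activity per millilitre, and confirm that it grows like empty vector.

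The warning rests on a single fusion partner in vaccinia. For fowlpox and lectins it is plausible but untested, so your favourite may still win.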